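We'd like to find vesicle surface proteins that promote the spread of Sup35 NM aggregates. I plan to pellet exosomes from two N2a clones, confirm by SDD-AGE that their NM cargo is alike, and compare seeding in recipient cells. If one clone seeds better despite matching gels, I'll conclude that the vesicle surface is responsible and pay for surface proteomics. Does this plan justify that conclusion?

Your only evidence for equal cargo is SDD-AGE, and NM exosomes that match there can differ markedly in small oligomers after cross-linking. You therefore couldn't single out the surface. Expose NM-matched vesicles to 0.005% glutaraldehyde for 15 minutes at 37°C before detergent, quench with Tris, and blot after SDS-PAGE. Run soluble-only exosomes too, since a lysate misses their background smear. A difference that persists at equal total protein, across doses and after sonication keeps cargo assembly in contention. Use unsonicated exosomes for seeding, and do this comparison before ordering proteomics.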